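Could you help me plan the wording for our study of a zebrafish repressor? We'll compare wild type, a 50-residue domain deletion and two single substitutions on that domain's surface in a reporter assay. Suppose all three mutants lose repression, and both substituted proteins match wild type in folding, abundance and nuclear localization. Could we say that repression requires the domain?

Yes, on that outcome you could. I would hesitate if the claim rested on the deletion alone, because taking out so much can extinguish an activity that actually sits in the intact sequence alongside. Your single substitutions supply independent evidence. They lie inside the domain, keep the chain the same length, and leave a folded protein at the right level in the right place. Altered spacing, distortion and mislocalization are therefore unlikely explanations for their failure.

Here is how I would proceed.

1. Run the three mutants beside wild type and empty vector, with your normal replication and normalization.

2. Present the folding, abundance and localization data next to the reporter results, so readers can see why the substitutions are informative.

3. Lead the argument with the substitutions, and show the deletion as agreeing with them.

You don't need an additional series of short deletions or fragments for this claim. If the results come out as you describe, state that the domain is required for repression in your assay.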